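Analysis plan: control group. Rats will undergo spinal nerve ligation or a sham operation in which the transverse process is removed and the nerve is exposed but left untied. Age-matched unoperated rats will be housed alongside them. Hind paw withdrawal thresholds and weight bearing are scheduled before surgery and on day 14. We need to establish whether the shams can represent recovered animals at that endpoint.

Recovery is usually inferred from normal thresholds and weight bearing, but shams can pass both while overreacting to painful forces on the operated side. We will therefore grade responses from 0 (none) to 4 (licking or biting) up to 100 g at both sessions. We will integrate mean score in excess of 1.2 from each paw's preoperative threshold upward, then compare changes in area between shams and unoperated rats. Recovery requires a confidence interval excluding meaningful excess. Findings differ between laboratories, so we will check for this hyperalgesia without presuming it.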